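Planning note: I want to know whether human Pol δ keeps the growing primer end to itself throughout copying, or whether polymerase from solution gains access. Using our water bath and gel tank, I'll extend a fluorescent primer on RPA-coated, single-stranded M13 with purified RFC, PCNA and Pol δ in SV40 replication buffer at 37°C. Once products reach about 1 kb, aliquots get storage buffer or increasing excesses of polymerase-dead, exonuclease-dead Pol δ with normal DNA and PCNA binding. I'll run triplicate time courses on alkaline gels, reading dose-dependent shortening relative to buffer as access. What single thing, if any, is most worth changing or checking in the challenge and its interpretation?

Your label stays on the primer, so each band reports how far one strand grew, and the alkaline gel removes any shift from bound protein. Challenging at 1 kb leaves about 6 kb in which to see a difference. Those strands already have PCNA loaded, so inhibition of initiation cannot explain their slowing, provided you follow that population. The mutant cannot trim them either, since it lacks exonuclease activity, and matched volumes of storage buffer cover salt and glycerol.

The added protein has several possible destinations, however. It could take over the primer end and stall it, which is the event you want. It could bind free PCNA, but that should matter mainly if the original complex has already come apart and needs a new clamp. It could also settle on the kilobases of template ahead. Is that a serious rival to binding at the primer end? To form a roadblock, the mutant would have to win single-stranded DNA from RPA, which holds it far more tightly, and then stay put against an advancing polymerase that routinely clears RPA itself. Nothing about an enzyme with normal binding suggests that it would. Its favoured site is a primer junction with loaded PCNA, exactly the site you are asking about. Nor does this reaction contain a helicase or other fork partner through which extra polymerase could change product length indirectly.

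The remaining ambiguity is whether the mutant evicts the resident or merely steps in after it lets go. That would matter if you were claiming active displacement. You are asking only whether polymerase from solution reaches the growing end during copying, and both routes answer yes. The dose series and time course will also expose temporary stalls that a single endpoint could hide.

I would change nothing. Run the triplicates as described, and take dose-dependent shortening against the buffer aliquots as evidence of access in this reaction.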